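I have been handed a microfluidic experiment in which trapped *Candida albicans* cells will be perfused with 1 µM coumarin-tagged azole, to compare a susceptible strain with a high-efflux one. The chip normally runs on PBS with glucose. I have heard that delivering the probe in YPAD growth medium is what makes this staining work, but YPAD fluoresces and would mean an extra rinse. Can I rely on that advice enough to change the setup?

Perfusing buffer is standard, but it would leave both strains dark at this dose, glucose notwithstanding. YPAD is dependable for this probe in *C. albicans* cultures: susceptible cells label and high-efflux cells do not. I expect that to carry over to the chip, and a susceptible lane will tell me whether it does. Darkness elsewhere counts only when that lane is labeled, and resistance would still need minimum inhibitory concentrations. I will perfuse growing cells with 1 µM probe in YPAD for two hours, rinse with PBS, and image both strains at the same settings.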